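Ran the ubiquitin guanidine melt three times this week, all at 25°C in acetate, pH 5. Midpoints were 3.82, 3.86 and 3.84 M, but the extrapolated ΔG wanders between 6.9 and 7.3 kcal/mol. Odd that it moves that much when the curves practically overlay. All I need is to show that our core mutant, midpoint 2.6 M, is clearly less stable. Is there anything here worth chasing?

No, there is nothing here worth chasing. A ΔG of 7.1 ± 0.2 kcal/mol is good reproducibility for a guanidine melt. The extrapolated value is the midpoint multiplied by the m-value, so your whole range corresponds to m moving between about 1.8 and 1.9 kcal/mol/M. You would barely see that in an overlay, and small differences in the fitted baselines are enough to cause it.

For the mutant, compare midpoints, since they are your best-determined numbers. The shift is 1.24 M against a scatter of 0.02 M, so it is clearly less stable. To express that as an energy, multiply the shift by the average m-value of the two proteins. Using 1.85 gives a destabilization of about 2.3 kcal/mol and avoids the long extrapolation to zero denaturant.

That conversion assumes similar m-values, within about 10%. If the mutant's differs by more, report ΔΔG from the individual fits at about 3.2 M, between the two transitions.

For the write-up, fit the three wild-type curves with a shared m-value, and bring the mutant up to three replicates in the same buffer if you haven't already. An overlay of fraction unfolded, with the midpoints and m-values in the legend, will make your case.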